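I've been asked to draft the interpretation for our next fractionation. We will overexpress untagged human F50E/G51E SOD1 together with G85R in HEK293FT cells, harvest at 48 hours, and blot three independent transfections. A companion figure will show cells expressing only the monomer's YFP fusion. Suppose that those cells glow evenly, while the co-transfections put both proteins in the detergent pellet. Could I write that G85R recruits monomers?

That argument takes its "before" from one assay and its "after" from another, using different constructs. A protein can pass one test of solubility and fail a second with nothing added, because forming visible clumps and resisting detergent are different things. My "before" would be the YFP picture and my "after" the blot, so I might credit G85R with a difference made by changing methods.

Indeed, I should expect that pair of results without any recruitment. Human monomer fusions look soluble, and the purified protein is almost native, yet untagged F50E/G51E alone pellets much like the ALS mutant A4V in these cells at 48 hours. It probably misses the dimer's stabilization, though that isn't settled.

I could write only that both proteins are insoluble. I'll ask for untagged monomer alone, fractionated identically beside wild type and A4V, and for pellet-to-supernatant ratios with and without G85R at 24 and 48 hours. Before writing "recruits", I'll also want monomer retained in mutant inclusions after saponin extraction, with the tags either way round.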